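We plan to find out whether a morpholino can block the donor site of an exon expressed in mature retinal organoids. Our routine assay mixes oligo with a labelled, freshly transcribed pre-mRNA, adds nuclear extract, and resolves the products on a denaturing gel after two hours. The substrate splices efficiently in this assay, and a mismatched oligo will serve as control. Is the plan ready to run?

A single early reading of a morpholino invites caution, because a response that is still developing can be mistaken for none. In mature organoids themselves, skipping may build for four weeks, so a weak start calls for waiting and redosing near 10 µM before trying higher, toxic concentrations.

That error requires a response that continues after the measurement. The organoid lag probably comes from crossing tissue, escaping endosomes and replacing older mRNA. Here, however, the reaction takes place in an extract. The oligo meets its target immediately, every labelled product is newly spliced, and the extract works for only hours.

The plan is ready. Stop at two hours as usual, and compare normal splice product between the test and mismatch lanes. A specific loss shows that the oligo blocks splicing.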